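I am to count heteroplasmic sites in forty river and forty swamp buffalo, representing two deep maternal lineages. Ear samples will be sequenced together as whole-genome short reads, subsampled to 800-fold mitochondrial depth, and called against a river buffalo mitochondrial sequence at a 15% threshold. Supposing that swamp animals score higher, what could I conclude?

The obvious worry is unequal coverage, but subsampling gives everyone the same overall depth. What remains unequal is how closely each group resembles my standard. If a score responds to some incidental quality, whichever group has more of it will stand out. I am reminded of wheat leaves, whose undersides can read wetter by infrared reflectance than their tops, probably because structure affects the reading too.

My incidental quality is sequence divergence, and swamp animals have more. In donkeys, a reference from the other deep lineage inflates apparent heteroplasmy even with ample depth, strict mapping quality and this threshold. For buffalo that is only a suspicion, but it would stop me from calling the excess biological.

I will assign lineages from a coding-region tree, discarding nobody for mixed sites yet, and choose a complete reference near each lineage's root. Then I will map everyone to each with identical settings. Bias should appear as river animals worsening on the swamp reference while swamp animals improve. Only the lineage-matched alignments will go into my counts, exclusions and final comparison.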